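When is a blocked pathway really blocked? Retina researchers use three drugs to silence signals from rods and cones, yet the pathway that reports darkness can keep working, probably because one receptor type partly escapes. Its output may then be credited to a different light sensor. A standard inactivating treatment can spare enough function to shape the result, and sequencing has such treatments too.

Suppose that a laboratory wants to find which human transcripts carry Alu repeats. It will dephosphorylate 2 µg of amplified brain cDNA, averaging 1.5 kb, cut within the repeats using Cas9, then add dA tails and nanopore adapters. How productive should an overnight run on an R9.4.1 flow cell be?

Here phosphatase stands in for the drugs, and what escapes is the 3′ hydroxyl at each end of countless short molecules. These probably attach to adapters by just one strand, carrying them onto the flow cell in a form that yields no insert. Expect more than half the available pores to register adapter, with fewer than one in ten reading DNA. Rarer Alu-bearing transcripts could be missed altogether.

Amplified cDNA therefore needs a second blocker alongside dephosphorylation. Begin by sealing its ends with 20 U terminal transferase and 0.1 mM ddGTP in cobalt-supplemented buffer, for two hours at 37 °C, which all but eliminates the adapter state. Inactivate, purify, dephosphorylate and cut. Then, for a separate gain of about fourfold, digest the Cas9 still gripping the cut ends with a thermolabile protease, and heat-inactivate it before tailing.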